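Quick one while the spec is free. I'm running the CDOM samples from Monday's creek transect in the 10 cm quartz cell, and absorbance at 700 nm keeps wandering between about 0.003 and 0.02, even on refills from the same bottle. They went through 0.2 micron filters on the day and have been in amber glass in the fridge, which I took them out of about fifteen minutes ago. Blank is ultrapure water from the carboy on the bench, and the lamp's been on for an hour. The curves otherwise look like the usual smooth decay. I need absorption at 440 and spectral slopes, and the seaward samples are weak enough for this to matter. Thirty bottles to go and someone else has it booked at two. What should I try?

Your samples are probably still cold and fogging the cell windows. Cold water also releases small bubbles as it warms, and absorbs slightly differently from your room-temperature blank in the red. Stand all the capped bottles in a tub of room-temperature water for 15 to 20 minutes, refreshing it as it cools, until they are within a degree or so of the blank.

Meanwhile, warm one aliquot in a clean, capped glass vial, dry the cell windows, re-blank and read three fills, pouring gently down the wall. If they agree to about 0.001 at 700 nm, carry on, with a blank every five to ten samples.

If they still wander, try refills of ultrapure water. A wandering blank points to trapped bubbles, cell seating or drift, so tap the cell, seat it the same way round against the stop and re-zero. If only the sample wanders, refilter it through a rinsed 0.2 micron filter.

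Subtract each scan's mean over about 690 to 700 nm for small remaining offsets, but rerun the cold ones, since fog and bubbles needn't give a flat error. If time gets tight, do the seaward samples in duplicate first and leave any you won't reach in the fridge. Another day there will do little harm.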